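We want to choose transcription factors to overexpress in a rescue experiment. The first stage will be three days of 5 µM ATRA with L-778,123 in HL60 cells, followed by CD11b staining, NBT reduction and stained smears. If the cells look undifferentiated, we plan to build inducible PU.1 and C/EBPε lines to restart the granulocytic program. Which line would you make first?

Find out whether the program needs restarting before you build either. In this system, continuous L-778,123 gives low surface CD11b, a feeble burst and round nuclei while granulocytic mRNAs are strongly induced. Your first stage could send you into months of cloning to switch on genes that are already on.

Collect RNA on Day 3 from untreated, inhibitor-only, ATRA plus vehicle and ATRA plus inhibitor cultures, and quantify ITGAM, ITGB2 and JAML by RT-qPCR. In parallel, treat with ATRA and inhibitor for just the first 24 hours, then wash into medium containing neither. On Day 3, compare staining and burst with cells given the same pulse of ATRA alone.

Expect markers and burst to develop without any transgene. Nuclei will stay unlobulated, which makes smears a poor endpoint for a differentiation rescue. The defect under continuous drug could involve protein delivery, signalling or a reversible arrest after transcription, but none is proven.

If you see induction and recovery, shelve both lines and direct the rescue work at events after transcription.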